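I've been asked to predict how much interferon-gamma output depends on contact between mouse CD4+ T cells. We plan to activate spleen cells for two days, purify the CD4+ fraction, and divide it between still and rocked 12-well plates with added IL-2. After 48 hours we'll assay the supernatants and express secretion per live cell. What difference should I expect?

Unequal cell numbers would be most people's concern, but reporting per live cell largely covers that. What bothers me is that we're treating a physical manipulation as though it changed just one thing. Cells that signal to their neighbours may be keeping one another in a particular state, so separating them can leave us comparing different kinds of cell.

Rocking is our manipulation, and interferon-gamma rises with activation. If the rocked cells become less activated, they'll probably secrete less, and I'd overstate how directly secretion needs contact.

Activated human CD4+ cells can lose surface CD25 and ICAM-1 under gentle agitation, even with IL-2 supplied, perhaps because the medium can't replace signals exchanged within clusters. The evidence is thin and labs disagree, so for mouse cells this is only a suspicion. I'll pencil in lower secretion, with no number attached.

To check, I'll stain both markers at the split and at 48 hours, recording intensity across all live single cells. For each mouse I'll calculate log2(rocked / still), and confirm that rocking reduced clusters without harming viability. If the ratios are negative, I'll report any secretion gap as a combined effect of motion, contact and activation, then test contact separately by blocking LFA-1 in still wells.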